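Dear colleague,

"Beyond rescue" would be a mistaken verdict on gland-deficient mice whose embryos fail to implant after a normally timed dose of the signal LIF. If the uterus also responds weakly to progesterone, it can become receptive late, and the same dose works a day afterwards.

"Non-producer" can be equally unfair to a Campylobacter isolate from cattle. Its hydrogen sulfide test is conventionally read at three days, but slow isolates may blacken the strip only by five. Both verdicts hold stragglers to the pace of typical cases.

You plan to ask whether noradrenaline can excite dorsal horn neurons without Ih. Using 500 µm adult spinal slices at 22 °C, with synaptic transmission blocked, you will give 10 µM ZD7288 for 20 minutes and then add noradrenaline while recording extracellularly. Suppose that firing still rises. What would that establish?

Your inference also rests on something failing to happen by a conventional time, when it might simply be overdue. The blocker's action resembles the slowly preparing uterus, and your challenge is the three-day reading. Remaining Ih could carry the excitation, and you would wrongly credit another current.

In this preparation, ZD7288 can need 70–90 minutes to finish nearly all its work, probably partly because it reaches deep cells slowly. Allow 90 minutes, measure firing in the last five, and only then add noradrenaline, keeping the blocker present. As the timing evidence is sparse, set your final exposure by voltage-clamping Ih at your own depth, temperature and flow.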